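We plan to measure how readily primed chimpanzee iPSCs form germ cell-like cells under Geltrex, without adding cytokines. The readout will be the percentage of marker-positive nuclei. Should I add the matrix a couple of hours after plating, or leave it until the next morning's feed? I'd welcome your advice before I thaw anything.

A negative result from next-morning wells alone could wrongly brand your line as incapable. Primed human cells make germ cell-like cells by day 3 after a 2-hour overlay, while next-day cultures lack them on day 5. Timing is the suspected cause, and in chimpanzee cells it is a risk to check.

Seed 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. Add 4% Geltrex at 2 hours, keeping the inhibitor, then renew daily without it from 24 hours. Start sister wells' overlay at 24 hours. Lead with the early schedule, and choose by the TFAP2C/NANOG/SOX17 triple-positive fraction on days 3 and 5.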